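A reagent can report only on what it reaches, so a poorly penetrated sample gives a deceptively small answer. For example, a chemical aimed at the inner face of a membrane transporter may block binding only partly, even in great excess. With enough detergent to open the membrane, inhibition can become complete.

Cellulose analysis shows how this varies between samples. An hour in strong acid dissolves fine powders but leaves some coarse ones unfinished, probably through slow penetration, so glucose is underestimated. In both cases, the recipe alone cannot guarantee access.

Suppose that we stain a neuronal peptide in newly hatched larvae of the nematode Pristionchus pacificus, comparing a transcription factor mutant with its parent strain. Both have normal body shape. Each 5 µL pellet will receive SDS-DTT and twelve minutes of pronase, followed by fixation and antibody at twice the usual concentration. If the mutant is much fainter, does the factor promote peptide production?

The comparison assumes that equal treatment opens two coverings equally. If it does not, the tighter sample reads low, and extra reagent may not help. The larval surface here matches the membrane or dense powder, and pronase matches the detergent. A slowly opening mutant could thus be mistaken for one lacking peptide.

C. elegans L1 strains without reported cuticle defects take 7 to 30 minutes to open, and occasionally fail altogether, for unknown reasons. Suspect similar variation in Pristionchus, and check before interpreting faintness.

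1. Pilot both strains, inspecting 1–2 µL every few minutes during digestion.
2. Stop each tube with serum-containing medium when fragments and single cells start to increase. Unlike cellulose, larvae must not be fully broken down.
3. Confirm that an unrelated internal antigen stains nearby, and that the neurons remain, since head and tail cells can be lost.
4. Treat absent staining in a strain that stays intact as a technical failure.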